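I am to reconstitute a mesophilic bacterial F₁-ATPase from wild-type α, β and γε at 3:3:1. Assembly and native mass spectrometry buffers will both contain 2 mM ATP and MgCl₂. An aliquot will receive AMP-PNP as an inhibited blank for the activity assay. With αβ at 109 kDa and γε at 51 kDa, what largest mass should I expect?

Most people would fear dissociation on buffer exchange, but nucleotide and magnesium stay present throughout.

What catches my eye is a reagent meant to block just one function, since such reagents can disrupt others that use the same site. Assembly in AMP-PNP can end at α₂β₂γε even where ADP and ATPγS admit the third αβ pair. Labs disagree about this, so anyone assembling with an analogue or mutant should check each one.

That problem requires an altered nucleotide site in the complexes being weighed. Mine are wild type with ATP, and the AMP-PNP goes into a different tube. I will incubate for the usual hour at 4 °C, desorb gently, and expect α₃β₃γε near 378 kDa.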